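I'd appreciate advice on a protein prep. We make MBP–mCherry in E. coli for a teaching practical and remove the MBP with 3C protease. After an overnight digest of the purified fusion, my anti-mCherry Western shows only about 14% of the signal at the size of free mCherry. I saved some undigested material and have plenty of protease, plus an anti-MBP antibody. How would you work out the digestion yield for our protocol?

Most people would quote your 14%, but that assumes the blot responds equally to free and fused mCherry. The free protein can give several times less signal per molecule, so your digest might already be more than half complete.

I would start by driving a small aliquot to completion with extra protease, confirming that the fusion disappears. Blot it beside an equal amount of undigested material and your overnight sample. Divide the complete digest's product signal by the undigested fusion signal to get k. Your yield is then product/(product + k × fusion).

Probe a duplicate with anti-MBP and calculate the released share from that side. A much larger value points to missed mCherry.

Since your protein is pure, also run equal loads on a Coomassie gel, which needs no transfer. Calculate 1 − fusion(overnight)/fusion(undigested), bearing in mind that stray degradation counts too.

Support for this bias comes from a narrow range of reporters, so yours may escape it. Accept 14% if k is near 1 and the gel agrees.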